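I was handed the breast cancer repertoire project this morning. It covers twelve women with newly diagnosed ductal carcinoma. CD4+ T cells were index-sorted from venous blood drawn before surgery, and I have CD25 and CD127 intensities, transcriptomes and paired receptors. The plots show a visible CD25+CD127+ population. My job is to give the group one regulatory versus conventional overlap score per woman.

I need to decide where those double-positive cells belong. Inside breast tumors, they can resemble activated Tregs, expressing FOXP3, CCR8, LAYN and CTLA4 and sharing many Treg clones. There I would keep them apart, since calling them conventional could inflate the score.

These cells came from blood, though. In circulation, CD25+CD127+ cells are mostly conventional memory or activated cells, and the diagnosis gives me no reason to import an expectation about tumor tissue. I will use the ordinary gates, with CD25+CD127-low cells as Tregs and the remainder as conventional.

For each woman, I will define clones by their paired receptors and convert counts to frequencies, r among Tregs and c among conventional cells. Her Morisita–Horn score is 2Σrc/(Σr² + Σc²), summed over clones. I will check shared clones against the purity records, because slight missorting can put a dominant clone in the wrong gate. Then I can send the group twelve scores with the cell counts beside them.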